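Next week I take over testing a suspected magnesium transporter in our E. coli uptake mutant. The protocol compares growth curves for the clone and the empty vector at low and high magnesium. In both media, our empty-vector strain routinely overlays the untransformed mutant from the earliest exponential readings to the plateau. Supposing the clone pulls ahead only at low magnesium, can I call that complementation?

The comparison would mislead me if the vector harmed the cells and an insert relieved the harm. Empty pBAD30 does that in the prophage-carrying mutant GR536, where an irrelevant insert can reduce early lysis and look like a rescue.

Our vector strain, though, tracks the untransformed host even at the low densities where that dip would appear. There is no penalty for an insert to remove. I will follow the protocol with its empty-vector control and report an advantage specific to low magnesium as complementation.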